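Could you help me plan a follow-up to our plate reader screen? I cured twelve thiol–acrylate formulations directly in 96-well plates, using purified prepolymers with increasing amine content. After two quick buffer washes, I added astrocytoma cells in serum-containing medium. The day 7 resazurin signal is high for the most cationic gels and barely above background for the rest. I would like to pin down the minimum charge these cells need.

First check that a minimum exists. Even with purified prepolymers, briefly washed gels can suppress colonization, probably through leachables, and strong charge can hide this. Remake all twelve as removable discs and dialyze them for several days in excess water, changed daily. Disinfect for one hour in 70% ethanol, wash and equilibrate in medium. Seed them alongside rinse-only and ethanol-only discs, then compare cationic-to-neutral ratios, confirming with cell counts. If neutral gels catch up, your threshold came from preparation. Even tenfold gaps can close, though the evidence for this is limited.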